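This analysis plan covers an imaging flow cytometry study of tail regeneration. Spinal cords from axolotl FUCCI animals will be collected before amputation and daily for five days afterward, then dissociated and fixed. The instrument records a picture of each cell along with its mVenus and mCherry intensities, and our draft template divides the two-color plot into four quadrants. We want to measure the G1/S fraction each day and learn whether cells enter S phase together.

Cells carrying axolotl FUCCI show both colors twice per cycle, once at G1/S and once from G2/M through mitosis. The double-positive quadrant therefore overstates G1/S by however many late cells it holds, whichever instrument reads it. We will divide that quadrant by recent DNA synthesis.

**Labeling.** Every animal will receive EdU over a period ending at collection and fixation. Duration matters most. It should exceed G2 plus M, roughly 9 hours in spinal cord, without letting labeled daughters arrive at their own G1/S. We will try 12 hours first. A brief exposure would leave both groups blank, because neither is detectably replicating.

**Gating.** After selecting single cells, we will pick out mitoses by condensed chromatin in the DNA stain image. Among the rest, mVenus alone means G0/G1 and mCherry alone means S/G2. Cells with neither stay unassigned. If they are common, we will look for silencing or signal loss during preparation.

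**Calculation.** Double-positive cells lacking EdU will be called G1/S, and those containing it G2/M. Each sample's G1/S fraction is its double-positive fraction multiplied by the EdU-negative share of that gate. We will measure this share on every day, since a value from a synchronized wave need not apply to uninjured tissue. Without usable EdU staining, the gate will be reported as "G1/S or G2/M."

**Acceptance.** We require label in mitoses and most mCherry-only cells, and almost none in mVenus-only cells. Blank mitoses mean repeating with a longer exposure. Widespread label in mVenus-only cells means repeating with a shorter one.

**Interpretation.** No single day establishes synchrony or proliferation rate. Synchronized entry will be supported if G1/S peaks briefly as G0/G1 falls, ahead of rises in S/G2 and mitosis.

**Validation.** Findings from other labs are mixed, so we will first check the color order by time-lapse imaging of our own cells from one division to the next.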